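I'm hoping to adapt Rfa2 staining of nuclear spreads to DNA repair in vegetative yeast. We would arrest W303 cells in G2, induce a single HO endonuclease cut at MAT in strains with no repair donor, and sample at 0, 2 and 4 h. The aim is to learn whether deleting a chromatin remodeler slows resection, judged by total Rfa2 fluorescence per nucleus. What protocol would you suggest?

Begin by finding out whether the fluorescence belongs to the break. In meiotic SK1 spreads, Rfa2 gathers into large DAPI-poor clumps, both in dmc1Δ rad51Δ cells and in rad50S cells that cannot resect Spo11 breaks. There, total staining can't be read as resected DNA. The effect isn't established for vegetative W303, so treat the following as a starting point and let your images show whether it applies.

1. Include an uncuttable MAT control for each genotype, with the same arrest and induction. Don't borrow rad50S as your negative control, because it still allows resection of HO cuts.

2. Stain all samples together for Rfa2 and DNA, and acquire unsaturated images with fixed settings.

3. Hide the sample identities and inspect about 100 arrested nuclei per strain at each time. Record large patches in DAPI-poor areas separately from repair foci on chromatin. A single resected break can give a bright focus, so use position and the uncut controls to help distinguish them.

4. Where such patches are rare or absent, use your ordinary background-subtracted Rfa2 measurement without any correction for them.

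5. Where they are common, give their frequency for each strain. As a first attempt at handling intensity, present it before and after masking. Masked values are not a proven resection readout and might omit real single-stranded DNA.

6. In that event, measure resection directly. Digest genomic DNA and use a Southern blot to follow the loss of restriction fragments at increasing distances from the cut. Normalize each band to an uncut locus, and account for the fraction of MAT actually cleaved, since poor cutting also lowers the amount of resected DNA.

Freeze a cell pellet at every time point from the first run onward. Proceed with standard imaging if the spreads show only ordinary foci, and let the blot decide if clumps are common.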